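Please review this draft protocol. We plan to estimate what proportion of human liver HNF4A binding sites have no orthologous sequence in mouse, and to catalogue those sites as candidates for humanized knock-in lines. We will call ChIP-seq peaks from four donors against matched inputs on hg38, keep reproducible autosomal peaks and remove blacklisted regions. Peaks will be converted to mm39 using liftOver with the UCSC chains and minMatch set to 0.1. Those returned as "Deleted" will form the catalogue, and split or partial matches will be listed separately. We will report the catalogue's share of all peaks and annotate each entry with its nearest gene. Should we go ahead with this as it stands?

Let's begin with the peaks. Four donors, matched inputs and blacklist filtering give us a reasonable denominator. Primate-specific repeats may be undercounted because reads map poorly there, but that limits our estimate to mappable sites without invalidating it. A minMatch of 0.1 is suitably permissive across species, and listing split and partial matches separately keeps obvious ambiguities out.

Now, what does "Deleted" tell us? LiftOver was built to move coordinates between assemblies of one species, where sequences are nearly identical and failure to map is good evidence that something is missing. It does no sequence search of its own and only consults the chains. To read failure as absence here, we need those chains to capture essentially every surviving human–mouse orthologue.

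They don't. Neutral divergence is around half a substitution per site, with many small insertions and deletions, and only about 40% of the human genome aligns to mouse. Much of the remainder really was gained or lost, but some is shared sequence that the aligner cannot recognize. Liver enhancers evolve quickly, and an HNF4A motif is too short to anchor an alignment. Lowering minMatch cannot recover an alignment that was never in the chains.

Does that matter for our purpose? We would count true absences together with diverged orthologues, inflating the proportion by an unknown amount. We could also spend a year making a knock-in for an element whose mouse counterpart is present and still binds HNF4A. Annotating the nearest gene would not warn us.

So we should not go ahead with "Deleted" as the definition, because it risks substantially overstating absence. We should treat those peaks as unaligned candidates and pass them through a multispecies mammalian alignment, where more slowly evolving genomes can bridge human and mouse. The catalogue should keep only those with positive evidence, such as a primate-specific insertion or a mouse deletion between aligned flanks. We can then report that supported fraction, with the unresolved peaks shown separately.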